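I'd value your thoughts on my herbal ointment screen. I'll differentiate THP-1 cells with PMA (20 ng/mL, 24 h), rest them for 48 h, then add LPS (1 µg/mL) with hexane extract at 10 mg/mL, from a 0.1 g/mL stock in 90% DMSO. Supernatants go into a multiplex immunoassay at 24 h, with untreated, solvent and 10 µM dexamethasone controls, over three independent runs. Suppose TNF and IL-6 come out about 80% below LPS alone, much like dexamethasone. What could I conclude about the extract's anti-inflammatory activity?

If an 80% fall later proved misleading despite satisfactory controls, the place to look would be the step between dosing and collecting supernatant. The immunoassay measures cytokine without establishing how many functioning cells made it. Dexamethasone shows that the response can be suppressed, but dead macrophages would also give low values.

Cell damage would need to disable most of the culture early to explain the whole result, and the dosing makes that likely. Reaching 10 mg/mL from a 100 mg/mL stock is a tenfold dilution, leaving 9% DMSO in the well. THP-1 experiments normally use about 0.1 to 0.5%, and 9% for 24 hours should cause severe injury. The extract adds 1% by weight of greasy material, roughly a hundred times a usual screening concentration, which could itself damage membranes.

The solvent control could miss this. Without LPS, it would show little cytokine whether its cells were alive or dead. With LPS but a conventional low DMSO concentration, it would also look normal. Only LPS plus 9% DMSO would expose the solvent effect, probably by collapsing the response, and even that would not test the extract's own toxicity.

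The result would therefore support no conclusion about anti-inflammatory activity, and its likeliest explanation is solvent suppression and cytotoxicity. The screen should use a dilution series, for example 1 to 100 µg/mL, with DMSO held near 0.1% in every group, including the LPS comparator. Viability should be measured in the same wells by ATP content or live-cell counting, with the ointment base extracted and tested alongside if available. A dose-dependent fall in TNF and IL-6 relative to LPS plus vehicle, with viability above roughly 90%, would support anti-inflammatory activity in this model.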